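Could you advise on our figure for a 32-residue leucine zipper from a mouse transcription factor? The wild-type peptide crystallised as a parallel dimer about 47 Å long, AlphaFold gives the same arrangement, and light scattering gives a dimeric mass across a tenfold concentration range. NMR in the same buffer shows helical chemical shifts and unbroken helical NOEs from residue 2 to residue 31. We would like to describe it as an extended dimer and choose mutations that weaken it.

Go ahead with the extended dimer. Agreement between a crystal, a prediction and a mass can mislead when each chain might double back in solution, because two hairpins weigh the same as two straight helices. In that situation you would measure length and thickness by small-angle X-ray scattering first. A hairpin needs a turn, however, and your NMR data show continuous helix through essentially the whole peptide in solution. There is nowhere for it to turn, so you do not need scattering to settle this.

1. Draw the figure from the crystal coordinates, citing light scattering for the stoichiometry and NMR for helix continuity.
2. Assign the heptad repeat and pick two or three buried a or d positions near the middle.
3. Replace each separately with alanine, and change one exposed f position as a control.
4. Compare circular dichroism melts at matched concentrations, and repeat the mass measurements.

If the interface is right, the core substitutions should generally weaken the dimer, while the surface substitution should have little effect.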